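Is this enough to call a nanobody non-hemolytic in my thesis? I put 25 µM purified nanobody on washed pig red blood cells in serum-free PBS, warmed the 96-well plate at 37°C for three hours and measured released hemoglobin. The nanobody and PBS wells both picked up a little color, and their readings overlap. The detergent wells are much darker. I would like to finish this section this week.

You need one more plate. Protein can shield washed cells from the lysis they suffer in bare PBS, so your nanobody could be lowering the background and adding its own damage without changing the total. Repeat with BSA in the nanobody's buffer, both at 25 µM and at equal mass concentration, since BSA is much larger. For each match, use the absorbances to calculate percent hemolysis as 100 × (nanobody − BSA) / (detergent − BSA), and show PBS separately. Until then, write only that lysis did not exceed the buffer control.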